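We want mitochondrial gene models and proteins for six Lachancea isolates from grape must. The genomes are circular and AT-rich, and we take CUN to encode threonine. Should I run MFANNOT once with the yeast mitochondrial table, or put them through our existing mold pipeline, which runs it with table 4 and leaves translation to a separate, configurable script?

The single run ties two questions to one answer: how a gene is read, and where it starts. That is risky whenever the better reading brings with it a start signal that noncoding DNA often contains by luck.

For MFANNOT under table 3, that signal is AUA, which isn't known to initiate yeast mitochondrial genes. Your AT-rich spacers will supply it freely, so expect some models to begin too early while still looking like intact genes.

Take the second route. Let `-g 4` fix the coordinates, join the exons, and set the script to your yeast's own code. Don't leave it on table 4, or the CUN threonines will become leucines. Table 3 is right for Saccharomyces, but many other yeasts apparently keep AUA as isoleucine, so inspect conserved alignment positions and customise that entry if needed. Finally, verify that the core genes start with AUG.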